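A vanished band suggests a dead polymerase, but the enzyme may be fine. With one RNA polymerase, a primer that overlaps the template too far works weakly until a further nucleotide is added. That nucleotide probably displaces it from the active site.

Certain fungicides also look feebler when an assay includes extra quinone, an electron carrier that competes for their binding site on a respiratory enzyme. Both readings seem to depend on what else needs the same spot.

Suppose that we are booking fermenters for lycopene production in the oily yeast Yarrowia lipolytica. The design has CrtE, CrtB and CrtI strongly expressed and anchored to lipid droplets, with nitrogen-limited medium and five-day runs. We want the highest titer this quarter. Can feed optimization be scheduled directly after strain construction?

The contested spot is now the droplet surface, where CrtE and CrtB could displace CrtI from its oily substrate. We might spend the quarter optimizing an inferior strain.

In budding yeast, multiple anchors can yield much less than the best single one, apparently from competition. Findings are mixed even there, and Yarrowia's large droplets may have room, so schedule a check first.

1. Anchor CrtI alone in each orientation, keeping the other enzymes expressed but unanchored.
2. Anchor CrtE alone, facing the cytosol.
3. Verify localization and compare flask titers with the parent.
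4. Combine helpful fusions and test them beside the best single fusion.
5. Book the fermenters for the winner.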